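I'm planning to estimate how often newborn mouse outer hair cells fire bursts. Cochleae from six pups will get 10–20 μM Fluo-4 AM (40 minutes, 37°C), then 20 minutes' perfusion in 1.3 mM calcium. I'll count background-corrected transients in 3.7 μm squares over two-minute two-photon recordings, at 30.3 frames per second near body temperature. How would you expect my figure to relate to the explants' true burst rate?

Let's follow a burst through to our signal. Newborn outer hair cells fire calcium-dependent action potentials, so a burst admits calcium directly and gives a summed Fluo-4 transient lasting hundreds of milliseconds or more. Our 33 ms frames sample that comfortably, and near body temperature with 1.3 mM calcium, firing conditions are reasonably physiological.

Could we be counting calcium that has nothing to do with spikes? Store release or waves in neighbouring supporting cells could contribute, but they would need to make up a sizeable share of events to distort the rate. Voltage-gated entry dominates the fast transients in these cells, and two-photon sectioning with a 3.7 μm square inside the cell limits spillover. When supporting-cell activity triggers hair-cell firing, those bursts are real.

Could we miss some? Dye buffering and slow decay can hide weak bursts or merge close ones. That would matter greatly for counting individual spikes, but much less for bursts separated by seconds.

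We should therefore expect our figure to approximate the explants' true burst rate, probably erring slightly low. We can report it as calcium transients per cell per minute, a reasonable proxy for bursts, stating the detection threshold and whether silent cells are included.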